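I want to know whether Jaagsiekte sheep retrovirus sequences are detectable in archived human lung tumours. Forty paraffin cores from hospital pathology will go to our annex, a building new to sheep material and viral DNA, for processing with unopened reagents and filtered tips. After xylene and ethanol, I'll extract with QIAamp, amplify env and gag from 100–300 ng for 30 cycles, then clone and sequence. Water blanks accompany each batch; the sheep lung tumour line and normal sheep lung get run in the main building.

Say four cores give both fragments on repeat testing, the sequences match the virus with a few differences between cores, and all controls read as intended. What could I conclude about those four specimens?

My first thought is stray sheep DNA, since it carries many endogenous relatives of this virus and could supply both fragments. But I need a route. The annex has no sheep history, the reagents are unopened, and the sheep controls stay elsewhere. Contamination would have to recur in the same four specimens, at levels detectable in only 30 cycles, while sparing 36 others and every blank.

What do the blanks miss? Water never passes through hospital processing and contains no carrier DNA. However, the negative cores share those features, and a human pathology service has no ordinary source of sheep tissue, so I find that explanation unlikely.

I would put less weight on the few sequence differences. They fit independent origins, but formalin damage and polymerase errors also appear in individual clones, so only changes recurring across independent amplifications count as variants.

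I would conclude that those four specimens contain reproducibly detectable Jaagsiekte-like env and gag DNA, with laboratory contamination unlikely. A sheep mitochondrial PCR and alignment against endogenous sheep sequences would add support. The result answers the detection question, though it doesn't establish integration, active infection, location within tumour cells or a role in causing the cancers.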